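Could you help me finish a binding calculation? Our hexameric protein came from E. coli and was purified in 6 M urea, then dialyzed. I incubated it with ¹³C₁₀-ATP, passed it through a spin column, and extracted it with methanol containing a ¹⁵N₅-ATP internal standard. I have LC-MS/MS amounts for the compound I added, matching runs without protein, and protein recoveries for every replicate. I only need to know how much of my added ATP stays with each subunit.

Your existing runs are enough. When the added ATP is unlabeled, it is indistinguishable from host ATP that has survived purification, and you must extract untreated protein to correct for that. Yours carries ten carbon-13 atoms, so bacterial ATP does not contribute to the mass channel you quantified.

Go ahead and subtract the moles of ¹³C₁₀-ATP in the protein-free run from those in each protein sample, then divide by the moles of subunit recovered. Give the average with its uncertainty, noting that dissociation on the column makes it a minimum.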